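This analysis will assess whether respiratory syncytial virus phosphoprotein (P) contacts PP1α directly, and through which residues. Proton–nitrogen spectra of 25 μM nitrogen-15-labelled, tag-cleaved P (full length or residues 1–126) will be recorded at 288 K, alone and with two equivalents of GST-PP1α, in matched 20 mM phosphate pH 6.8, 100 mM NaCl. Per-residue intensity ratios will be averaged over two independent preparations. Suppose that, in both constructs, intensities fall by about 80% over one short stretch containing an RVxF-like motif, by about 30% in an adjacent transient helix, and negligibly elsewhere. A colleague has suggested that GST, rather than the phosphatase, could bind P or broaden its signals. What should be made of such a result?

Your signal comes only from labelled P, so the question is where the missing intensity went. P could be diluted, precipitated or degraded on adding the fusion protein. Dilution or precipitation would lower peaks throughout the chain, while cleavage would usually produce new, sharp peaks and would be unlikely to give this same profile across preparations. Matched buffers and unchanged peaks elsewhere also argue against altered amide exchange or viscosity. The likely explanation is that one segment binds a large, slowly tumbling partner and broadens, while the rest stays flexible.

Your colleague is right that this partner includes GST. However, to account for the result, about 50 μM GST would have to engage much of the P selectively at the very motif that PP1 is known to recognise. That would be a considerable coincidence, and nonspecific sticking would more likely cause weak, scattered losses. GST dimerisation does enlarge the complex and may deepen the broadening, but that amplifies a real interaction. A spectrum with GST alone is a cheap confirmation, and I would expect ratios near one.

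The adjacent helix needs more care. A segment next to an anchored motif loses mobility, so a 30% drop could arise from tethering alone or from a weak secondary contact. Likewise, 80% attenuation does not mean exactly 80% occupancy, because exchange broadening contributes. Residues already invisible in free P, such as those in the tetramerisation core, cannot report either way.

I would read this as good evidence that P binds PP1α directly through the RVxF-like stretch, with residues 1–126 sufficient for the interaction and GST an unlikely cause. Report the helix as perturbed and possibly a secondary contact. Substituting the motif's valine or phenylalanine should largely restore the intensities and would confirm the key residues.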